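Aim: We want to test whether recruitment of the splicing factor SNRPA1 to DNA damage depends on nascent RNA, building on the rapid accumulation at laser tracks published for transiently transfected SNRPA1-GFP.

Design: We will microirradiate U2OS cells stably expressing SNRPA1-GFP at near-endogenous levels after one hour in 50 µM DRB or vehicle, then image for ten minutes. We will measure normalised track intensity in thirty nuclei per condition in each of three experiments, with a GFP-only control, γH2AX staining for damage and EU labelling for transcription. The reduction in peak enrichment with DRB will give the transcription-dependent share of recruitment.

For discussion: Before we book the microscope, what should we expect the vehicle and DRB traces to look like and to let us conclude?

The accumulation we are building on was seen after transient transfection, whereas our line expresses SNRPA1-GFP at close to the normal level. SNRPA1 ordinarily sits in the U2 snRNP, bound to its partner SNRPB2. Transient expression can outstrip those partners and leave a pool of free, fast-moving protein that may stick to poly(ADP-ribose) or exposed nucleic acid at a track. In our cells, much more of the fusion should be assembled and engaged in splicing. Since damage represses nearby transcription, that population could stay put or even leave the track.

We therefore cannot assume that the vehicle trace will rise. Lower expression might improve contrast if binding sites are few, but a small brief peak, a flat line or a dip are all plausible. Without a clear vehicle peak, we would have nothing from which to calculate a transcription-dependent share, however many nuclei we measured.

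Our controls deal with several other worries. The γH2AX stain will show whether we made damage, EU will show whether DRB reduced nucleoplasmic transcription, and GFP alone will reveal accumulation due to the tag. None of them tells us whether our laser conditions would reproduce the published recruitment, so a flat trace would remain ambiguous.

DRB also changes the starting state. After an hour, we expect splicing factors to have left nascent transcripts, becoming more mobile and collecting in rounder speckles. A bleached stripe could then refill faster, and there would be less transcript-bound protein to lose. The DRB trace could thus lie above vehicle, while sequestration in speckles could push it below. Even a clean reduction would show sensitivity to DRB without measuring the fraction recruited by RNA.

Which direction is more likely, taking these effects together? If transient expression produces a stripe by supplying unoccupied protein, then releasing SNRPA1 from splicing should do much the same. Speckles exchange their contents rapidly with the nucleoplasm, so they need not prevent it. We therefore risk seeing little or no recruitment in vehicle and a detectable stripe after DRB. A flat untreated trace would be a reason to try the drug, since that may be the condition in which our line responds.

We should give up the transcription-dependent share and use the first session to ask whether the free pool limits recruitment. Alongside vehicle and DRB, we should include transiently transfected cells to confirm the laser settings, and briefly treat the stable line with a splicing inhibitor to release the protein by another route. If higher expression and both drugs reveal a stripe, limited availability becomes a plausible explanation. Whether nascent RNA helps to hold SNRPA1 at the damage would remain open.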